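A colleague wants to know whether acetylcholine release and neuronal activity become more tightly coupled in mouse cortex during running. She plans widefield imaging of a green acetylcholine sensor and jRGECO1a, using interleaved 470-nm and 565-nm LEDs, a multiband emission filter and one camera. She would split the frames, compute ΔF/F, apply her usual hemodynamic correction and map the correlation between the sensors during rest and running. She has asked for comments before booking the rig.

The maps will only describe coupling if each channel reports its own sensor. Any fluorescence shared between them adds correlation, and splitting the frames does not prevent sharing, because the camera accepts both colors throughout.

The assumption most easily missed is that the red frames are clean. Some 565-nm LEDs also emit near 425 nm, and this light can get through the excitation bandpass and reach the green sensor. Whether the amount matters remains an open question. I would amend the plan as follows.

First, add a 450-nm excitation longpass, which is cheap insurance, and fix the powers and exposures.

Second, image a mouse expressing only the acetylcholine sensor and a matched nonexpressing mouse under both LEDs. Subtract the blank, then scale the 565-nm remainder to the green brightness of the experimental animals. If this is negligible beside jRGECO1a, accept the red frames. If not, compare with the longpass in and out. A fall larger than ordinary transmission loss identifies violet leakage, while no such fall suggests direct excitation or an unsuitable blank. Settle this before proceeding, since the correction below requires clean red frames.

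Third, measure the opposite direction. Blue light directly excites mApple, on which jRGECO1a is based, and the longpass cannot stop that. Expect several percent of the red fluorescence in the green frames. Image purified mApple and buffer at the working settings, and calculate C as the blank-subtracted 470-nm signal divided by the blank-subtracted 565-nm signal.

Fourth, compare C × F565 with the acetylcholine signal. If it is small, make the maps without subtraction, which would only add noise. If it is appreciable, use F470 − C × F565 before calculating ΔF/F. Then inspect the cross-correlation. A negative dip at zero lag suggests oversubtraction and calls for remeasuring C. If there is none, go on to compare rest with running.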